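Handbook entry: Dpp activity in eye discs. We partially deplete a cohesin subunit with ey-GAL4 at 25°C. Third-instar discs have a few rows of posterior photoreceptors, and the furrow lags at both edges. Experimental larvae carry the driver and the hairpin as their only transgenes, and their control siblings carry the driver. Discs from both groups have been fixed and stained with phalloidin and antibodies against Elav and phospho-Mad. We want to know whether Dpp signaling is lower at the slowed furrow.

Compare the two groups directly.

Extra genotypes are needed when signaling is read from a transgene such as dpp-lacZ. A reporter chromosome that healthy discs tolerate can worsen a partial knockdown, even making a slow furrow look like one that never started. Here the readout is an antibody applied after fixation, so it cannot have influenced development. These discs already show the reporter-free phenotype.

1. Match larvae by developmental stage. The furrow advances with age, so a younger disc can be mistaken for a stalled one.

2. Image both genotypes from the same staining batch with identical, nonsaturating settings. Code the files so that expectations do not guide the scoring.

3. Record whether each disc has a furrow, its eye field area, and its Elav-positive area divided by eye field area. The ratio helps distinguish poor differentiation from a smaller field.

4. Classify the defect from the Elav pattern. Posterior medial photoreceptors show that initiation occurred, while lagging edges suggest impaired reinitiation along the lateral margins.

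5. Measure background-subtracted phospho-Mad across the furrow, treating the center and margins separately. A whole-disc average could hide a local loss.

6. Compare genotypes using one value per larva for each region, and report the differences with confidence intervals. Two discs from one animal are not independent.

7. If phospho-Mad is unchanged, examine Wingless, which opposes furrow movement. Also check whether disc size and mitotic counts track severity and whether P35 relieves the defect, because poor growth or cell death could contribute.

8. Confirm the phenotype with an independent hairpin and a rescue transgene, since RNAi can affect unintended targets.

A reproducible drop in staining can be reported as reduced Dpp activity in the knockdown.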